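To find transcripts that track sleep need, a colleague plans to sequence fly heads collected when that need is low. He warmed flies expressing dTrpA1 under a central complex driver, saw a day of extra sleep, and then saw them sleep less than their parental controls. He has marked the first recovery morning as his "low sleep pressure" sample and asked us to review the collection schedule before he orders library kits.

The usual approach treats reduced sleep after induced sleep as proof of lowered pressure, but the two phases may depend on different cells. If the driver also labels ventral nerve cord neurons that cause the decrease, his whole gene list could be mislabelled.

Before sequencing, he should repeat the behaviour with and without tsh-Gal80, including parental controls on both backgrounds. Matched GFP imaging must show that cord signal is gone and the brain target remains. All groups should share his original sex and lighting, with baseline at 22°C, 24 hours at 29°C and a full recovery day.

He should compute (experimental sleep − baseline) − (control sleep − baseline) for activation and again for recovery, then test Gal80's effect on each.

Undiminished induction without the decrease would remove the basis for his sample label. Survival of both would leave the label plausible, though unproven, while loss of both would mean neither is attributable to the target alone. Only one driver supports this concern so far, but checking his own costs little beside sequencing.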